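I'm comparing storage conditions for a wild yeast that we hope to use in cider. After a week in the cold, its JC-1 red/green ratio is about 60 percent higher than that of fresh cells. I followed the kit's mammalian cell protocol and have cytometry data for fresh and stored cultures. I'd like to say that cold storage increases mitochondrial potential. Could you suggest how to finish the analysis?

JC-1 ratios reveal the direction of a potential change only in cells where the dye responds correctly to depolarization. In the alga *Prototheca wickerhamii*, limited evidence shows that the uncoupler CCCP can actually raise the ratio. Your yeast may behave normally, but comparing fresh and stored cells cannot test that.

Repeat both conditions with vehicle and several CCCP concentrations, using identical staining and dye-free background tubes. Calculate background-corrected R = red/green, then F = R(CCCP)/R(vehicle) per replicate, and inspect both channels.

If F is clearly below 1, your interpretation has provisional support. If it is near or above 1, report the storage effect as a ratio increase indicating, at most, possible mitochondrial perturbation of unknown direction. Reading the scale backwards would also be unjustified, because the dye might be tracking something else.

Check membrane integrity and oxidation in separate aliquots, since leakiness could alter staining and oxidation would make mitochondrial involvement more plausible. Before claiming increased potential, confirm it using a different potential-sensitive probe with a successful uncoupler control.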